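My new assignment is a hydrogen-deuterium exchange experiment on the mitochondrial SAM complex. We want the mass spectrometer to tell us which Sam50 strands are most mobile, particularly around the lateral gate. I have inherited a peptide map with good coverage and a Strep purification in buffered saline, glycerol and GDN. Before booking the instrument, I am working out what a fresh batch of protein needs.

Exchange data arise from every copy in the tube, including copies that have stuck together since extraction. Detergent-solubilized SAM can form inverted dimers through its barrel edge strands, exactly where I want to measure. I could mistake protection by a neighbor for a property of the gate. Taking only the late gel filtration fractions would cost material, so I should limit pairing from the outset.

I will extract in the cold with 200 mM arginine, added and pH-checked before the detergent. It stays at that concentration through the Strep washes and elution. Size exclusion can then run without it, in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN.

Before labeling anything, I will compare the final stock with an untreated preparation by blue-native PAGE and check the subunits by SDS-PAGE. Conversion will probably be incomplete, so I need my own estimate of the remaining dimer. Should it be too high, a thermal unfolding and aggregation screen can suggest other additives, each to be tested during extraction and judged on a native gel.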